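Was the missing protein never there, or did it leave during preparation?

The gene regulator YAP1 associates loosely with chromosomes, and comes off when researchers burst cells and wash the nuclear material. It then appears largely unbound, although the more tenacious histone proteins are just where they should be.

Ribosomes, the cell's protein factories, pose a similar puzzle. Removing magnesium separates their two subunits but also detaches certain proteins, so a genuine component can look like an outsider. In both cases, the procedure creates the absence.

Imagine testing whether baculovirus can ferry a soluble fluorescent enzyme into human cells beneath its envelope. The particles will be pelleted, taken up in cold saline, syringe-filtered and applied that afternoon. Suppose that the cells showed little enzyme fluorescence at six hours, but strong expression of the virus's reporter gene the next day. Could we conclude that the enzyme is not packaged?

The enzyme, like YAP1 and the ribosomal proteins, must ride out a separation with little to hold it. The reporter gene resembles the histones, and its arrival says little about more easily lost companions. We might abandon an enzyme that was packaged perfectly well.

The conclusion would be unsafe, because filtering concentrated baculovirus can cripple protein delivery while largely sparing gene delivery. Here the damage is probably mechanical, a tearing of the envelope. Prepare the stock by filtering the dilute supernatant at 0.45 µm, then concentrating it aseptically. Refilter just a test portion, and compare enzyme fluorescence in cells at equal, non-saturating reporter doses. A weaker signal from that portion would implicate the filter. Judge the enzyme's prospects by the portion left unfiltered after concentration.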